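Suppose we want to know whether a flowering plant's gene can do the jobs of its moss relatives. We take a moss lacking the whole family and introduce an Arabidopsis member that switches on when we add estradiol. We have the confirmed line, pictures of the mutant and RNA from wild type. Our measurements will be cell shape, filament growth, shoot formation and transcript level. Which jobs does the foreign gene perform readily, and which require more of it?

You might reach for 1, 10 and 100 nanomolar. Yet with this switch, XVE/LexA, all three could lie above every transition you care about. Moss can pass through successive states of rescue at twofold intervals without ever reaching one nanomolar. So, beside your solvent control, pour 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nanomolar. Those numbers lean on a single moss construct, and a foreign gene may move the window. If it does, follow it with doublings.

Now imagine that nothing recovers. Has the gene failed? You cannot say until you have tried one micromolar, which some lines need, so pour that plate too. It also tests an apparent plateau. If it improves rescue or raises expression, work through the range between one nanomolar and one micromolar.

Then let the plants set the order, according to the dose at which each feature returns. RT-qPCR may be blind to the lowest steps. Do still divide transgene transcripts by the summed native family in wild type, because poor rescue can reflect a low expression ceiling or a harmful excess.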